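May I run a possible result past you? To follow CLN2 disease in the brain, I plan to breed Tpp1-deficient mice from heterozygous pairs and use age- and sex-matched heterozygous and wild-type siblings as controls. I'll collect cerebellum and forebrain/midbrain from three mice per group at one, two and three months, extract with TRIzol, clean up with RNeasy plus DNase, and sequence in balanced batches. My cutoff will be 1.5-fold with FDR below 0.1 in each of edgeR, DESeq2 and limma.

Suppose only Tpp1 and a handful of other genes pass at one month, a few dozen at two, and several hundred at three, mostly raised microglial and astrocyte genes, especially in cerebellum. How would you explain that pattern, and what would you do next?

What stands out is that the late genes are mostly glial, and in bulk RNA that can mean more glia, more activated glia, or both. Could neuron loss alone raise their share? To lift them 1.5-fold, you would need to lose roughly a third of the tissue's RNA, and ordinary glial markers would rise together while neuronal ones fell. A selective rise in genes such as Gfap and Cd68 is much better explained by reactive gliosis.

Three mice per group will miss subtle early changes, but the same limit applies at every age, and matched siblings and balanced batches make the progression credible. Tpp1 appearing from the start is just the mutation showing up.

I'd read this as progressive neuroinflammation following lysosomal storage, emerging around two months and pronounced by three, especially in cerebellum. Next I'd confirm a few leading genes by qPCR in independent mice, then stain for GFAP, Iba1 and CD68 alongside calbindin and subunit c storage, to place the glial response relative to storage and Purkinje cell loss.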